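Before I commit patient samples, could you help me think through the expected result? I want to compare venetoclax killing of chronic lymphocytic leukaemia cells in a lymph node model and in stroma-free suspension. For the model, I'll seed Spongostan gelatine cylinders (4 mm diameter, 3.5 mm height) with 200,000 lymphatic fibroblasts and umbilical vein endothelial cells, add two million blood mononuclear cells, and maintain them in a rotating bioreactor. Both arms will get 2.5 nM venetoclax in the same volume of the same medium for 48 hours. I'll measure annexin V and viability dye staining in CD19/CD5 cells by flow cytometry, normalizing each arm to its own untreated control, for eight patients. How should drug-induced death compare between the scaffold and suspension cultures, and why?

If this comparison misled you despite healthy untreated controls, I'd look first at harvesting. Dying cells can detach from the scaffold, so analysing only retained cells would exaggerate protection. You can avoid that by pooling the medium with gently released scaffold cells, processing the suspension arm alike and adding counting beads.

The other possibility is drug loss, since venetoclax is lipophilic and untreated controls cannot reveal adsorption. However, the sponge occupies only about 44 µl and contains roughly a milligram or less of hydrophilic gelatine. Assuming your medium contains serum, its proteins hold most of the drug and buffer losses to the sponge and vessel. Large pores, rotation and 48 hours also make poor penetration unlikely. Using the same vessel type for both arms would even out wall losses.

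I expect less drug-induced death in the scaffold for most patients. Stromal contact and soluble signals raise survival proteins such as MCL-1 and BCL-XL, which venetoclax does not inhibit. At 2.5 nM, near the responsive part of the curve for unsupported CLL cells, that protection should be visible, although partial and variable. Compare treated-to-untreated viability within each patient, and report baseline viability too, since suspension cells will die more spontaneously.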